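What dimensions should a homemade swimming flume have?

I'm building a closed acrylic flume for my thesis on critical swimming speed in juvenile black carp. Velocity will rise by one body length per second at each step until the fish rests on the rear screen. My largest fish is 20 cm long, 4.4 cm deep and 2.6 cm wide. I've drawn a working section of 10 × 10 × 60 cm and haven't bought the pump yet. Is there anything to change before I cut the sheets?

Most people keep the fish below 10% of the section's area, check that the tail has room, and correct the speeds afterwards. Unfortunately, a flume can pass both checks and underestimate critical speed by a fifth to a quarter. The likely reasons are that the fish meets locally accelerated water, and that it widens its stroke less, relying on rapid beats and bursts.

The usual correction factor is 1 + 0.4(L/T)b^1.5, with L for length, T for maximum thickness and b for the fraction blocked. It leaves roughly four fifths of the shortfall in place, so fix this in the drawing.

First, work out your biggest carp's frontal area: A = π × 4.4 × 2.6 / 4 = 9.0 cm². That is 9% of your proposed section.

Next, pick the blockage, which is the decision that matters most. Use 0.02 if people will quote your speeds, and treat 0.05 as the ceiling if money is tight. The internal side is √(A/b), rounded up, giving 22 cm or 14 cm respectively. Choose the pump afterwards, as 22 cm needs nearly five times the discharge of your design.

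Then put the screens at least four body lengths apart, so 80 cm. With only three, expect to lose something like 10–15% for lack of bursting room.

If you build the compact version, test size-matched fish in it and in a borrowed section near 2%. Calibrate each independently and keep the increments and definition of fatigue identical. Two cramped flumes can agree while both are wrong.

Finally, mount a camera above. Warning signs are tail amplitude flattening as frequency keeps climbing, and wide scatter between fish. Narrowness shows as surging and dropping back, and shortness as unusually persistent holding of position.

The evidence is limited to young grass carp. It does not establish that 5% is safe, or that 2% removes every wall effect.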